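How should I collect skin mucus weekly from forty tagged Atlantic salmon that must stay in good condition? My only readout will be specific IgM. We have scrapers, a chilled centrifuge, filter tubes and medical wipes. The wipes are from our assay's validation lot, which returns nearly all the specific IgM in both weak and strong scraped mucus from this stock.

Best answer: Soaking up a dilute sample raises the question of what the solid keeps. Some membranes in RNA work, for instance, unaccountably retain free RNA that ought to pass through. Absorbents can also shortchange particular salmon mucus proteins, probably by binding them: wipes lose complement C5, gauze loses specific IgM, and cotton loses both.

For that to mislead you, your material must withhold your target. You want only IgM, and its recovery is already established for these wipes and these fish.

So use the wipes throughout, as they are much gentler than scraping. Lay a 2.5 × 7 cm piece on the same body region each time for about fifteen seconds. Keep it on ice in a filter tube, spin within two hours, and freeze the filtrate at −80°C.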